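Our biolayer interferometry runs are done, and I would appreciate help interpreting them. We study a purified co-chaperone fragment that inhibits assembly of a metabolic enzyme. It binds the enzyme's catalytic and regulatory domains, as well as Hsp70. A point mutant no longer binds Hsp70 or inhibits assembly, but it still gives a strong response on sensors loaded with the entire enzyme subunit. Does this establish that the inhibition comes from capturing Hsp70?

It does not yet, because attachment through just one enzyme domain could produce that response. Load separate sensors with the catalytic domain, the regulatory domain and the entire subunit. Run matched concentration series of the exact wild-type and mutant fragments from your assembly assay, confirming that wild type binds each domain. If the mutant behaves like wild type on both, you can credit the Hsp70 interaction. If it has lost either, report that the mutation removed Hsp70 binding and an enzyme contact together, and that inhibition could depend on one or both.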